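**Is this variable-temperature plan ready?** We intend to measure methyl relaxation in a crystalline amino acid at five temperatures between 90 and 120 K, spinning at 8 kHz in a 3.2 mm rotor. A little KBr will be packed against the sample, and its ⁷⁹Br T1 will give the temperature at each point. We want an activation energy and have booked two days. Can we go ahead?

**Best answer:** Most people would worry that the gas sensor misses frictional heating, but your KBr is inside the rotor and warms with the sample.

The subtler issue is reliance on a single method, whose repeatability cannot reveal its own bias. Near room temperature, T1 can depart from the KBr shift reading by about 10 K and overstate a span by half, even when it tracks the set points. The reason is unknown and reports are mixed, so work in that range should check both against methanol.

There, however, T1 changes only about 0.5% per kelvin and may be beyond its calibrated range of roughly 20–296 K. You will be well inside that range, where T1 is far more sensitive and usually the better KBr thermometer. Near 100 K, a 2% error costs under 1 K. Run the plan as written.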